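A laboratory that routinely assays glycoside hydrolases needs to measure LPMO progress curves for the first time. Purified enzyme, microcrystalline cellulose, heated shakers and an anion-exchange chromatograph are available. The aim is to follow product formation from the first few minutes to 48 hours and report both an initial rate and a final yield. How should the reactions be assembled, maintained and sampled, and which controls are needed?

Run separate triplicate tubes for each time point, since settling cellulose makes repeated sampling unreliable.

1. Incubate the enzyme with threefold excess copper sulfate for 30 minutes, then desalt.
2. Mix 1 µM enzyme and 10 g/L cellulose in 50 mM Bis-Tris, pH 6.5, using 300 µL in 2 mL tubes to leave air. Preincubate for 30 minutes at 40 °C and 1,000 rpm.
3. Start with 1 mM fresh ascorbate and keep shaking. Sample at 0, 5, 10, 20 and 40 minutes and 1, 2, 4, 8, 24 and 48 hours.
4. Filter immediately, then boil the filtrate. For total oxidation, boil whole reactions and digest with LPMO-free cellulases.
5. Simplify soluble products with an endoglucanase and quantify by HPAEC with pulsed amperometric detection against cellobionic and cellotrionic acids. C4-oxidized products degrade in alkali and need their own standards.
6. Include controls lacking enzyme, reductant or substrate, and one with copper sulfate replacing enzyme.

Fit the rate to at least four early linear points, and report the 48-hour yield per gram of cellulose, specifying soluble or total. Unlike hydrolase rates, this rate usually reflects H2O2 supply, so keep reductant and water quality constant. If curves plateau early, add enzyme, ascorbate or both to spare tubes to distinguish inactivation from reductant depletion. Enzyme alone may work best, since reductant can outlast the LPMO and extra ascorbate can lower the yield, probably through peroxide damage.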